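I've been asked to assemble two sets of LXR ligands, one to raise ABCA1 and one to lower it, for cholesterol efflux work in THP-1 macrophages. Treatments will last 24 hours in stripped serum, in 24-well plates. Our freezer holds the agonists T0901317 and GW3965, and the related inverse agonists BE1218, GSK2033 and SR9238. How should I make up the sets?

Everything I know about these compounds' direction comes from other people's assays and from family resemblance. That is a weak basis, since small changes to a ligand can reverse its effect on a gene, probably by changing which partner proteins the receptor gathers. If I simply copy the catalogue, an inducer could land in my lowering set. It would pull that set's efflux upwards, and I might decide that suppressing ABCA1 hardly matters.

BE1218 is the likeliest candidate. Despite sharing a label and scaffold with GSK2033 and SR9238, it partially activates an ABCA1 reporter in astrocytoma cells, where they suppress it. The evidence is limited and conflicts with earlier reports, so I can't assume either direction in macrophages.

I'll make the assignments after a pilot, then. All five get concentration-response curves in my cells and medium, initially up to 1 µM, with ABCA1 mRNA and viability as readouts. I'll calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle), keeping the sign. Positive at the working dose means the raising set, with partial agonists marked as such, and negative means the lowering set. Anything within error of vehicle joins neither. SRC1 recruitment to LXRβ can corroborate the choices, but the macrophage responses will decide them.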